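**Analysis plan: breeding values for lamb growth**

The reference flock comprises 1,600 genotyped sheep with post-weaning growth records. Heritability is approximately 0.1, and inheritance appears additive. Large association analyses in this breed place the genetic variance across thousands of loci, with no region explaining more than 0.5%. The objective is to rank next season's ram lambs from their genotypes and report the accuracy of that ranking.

The number of loci behind a trait largely determines which predictor ranks animals best. When there are only about fifty, a few carry much of the variance, and a tuned random forest can overtake GBLUP by concentrating on them. Simulation suggests that small reference populations and low heritability increase that advantage.

This flock is small and its heritability is low, but growth is spread over thousands of loci with no large region. A forest has nothing to concentrate on, and GBLUP's assumption of equal prior variance across markers is reasonable. We will therefore use standard GBLUP.

After genotype quality control, we will build the relationship matrix G = ZZ′/[2Σp(1−p)], where Z holds allele counts centred by 2p and p is each marker's allele frequency. The mixed model will include sex, birth type and contemporary group as fixed effects, with variance components estimated by REML.

For validation, we will withhold the youngest cohort, correlate its predictions with adjusted records, and divide by the square root of heritability. We will then refit using all records and rank the ram lambs.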